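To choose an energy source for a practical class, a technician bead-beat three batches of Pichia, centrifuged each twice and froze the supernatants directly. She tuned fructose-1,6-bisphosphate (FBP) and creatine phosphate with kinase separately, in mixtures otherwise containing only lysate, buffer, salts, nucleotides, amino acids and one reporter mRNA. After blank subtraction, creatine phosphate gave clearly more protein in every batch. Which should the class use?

The natural first move is to take the higher yield. To see whether that holds, note that yield depends on ATP regeneration, which for FBP requires glycolysis and hence the lysate's small molecules. Gel filtration or dialysis probably depletes these, selectively handicapping FBP, and adding NAD and phosphate seems no remedy. A loss in desalted lysate therefore calls for retesting in crude lysate, where the ranking can flip.

These supernatants went straight into the freezer, so that depletion never occurred. The comparison stands, and the class should use creatine phosphate.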